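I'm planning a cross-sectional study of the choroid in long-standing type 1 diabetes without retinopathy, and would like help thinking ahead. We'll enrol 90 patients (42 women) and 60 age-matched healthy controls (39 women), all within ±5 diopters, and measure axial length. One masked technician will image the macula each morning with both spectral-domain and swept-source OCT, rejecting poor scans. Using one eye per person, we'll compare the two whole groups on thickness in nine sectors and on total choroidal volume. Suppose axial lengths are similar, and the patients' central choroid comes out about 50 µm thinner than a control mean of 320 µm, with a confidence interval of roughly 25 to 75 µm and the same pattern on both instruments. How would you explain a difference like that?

The most reasonable explanation would be that long-standing type 1 diabetes is associated with real choroidal thinning, here about 16%, before retinopathy is visible. That would fit early diabetic choroidopathy, with capillary loss, narrowed vessels or altered autonomic control of vascular tone as plausible contributors.

The groups do differ in sex balance, with women making up 47% of patients and 65% of controls, so it is fair to ask how much that could contribute. The bias equals that 18-point gap multiplied by the thickness difference between the sexes. Even allowing a generous difference of roughly 50 µm, it comes to only about 9 µm. Producing your whole result would require a sex difference of around 270 µm, which is implausible. Men also tend to have thicker choroids, so the extra men among your patients would, if anything, slightly hide the thinning. The imbalance does not change the interpretation.

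The major influences on thickness are already covered. Age is matched, axial lengths are similar, high refractive errors are excluded, and morning imaging limits diurnal variation. Masking guards against observer bias, while agreement between instruments makes a device-specific boundary error unlikely.

I would report a central choroid about 50 µm thinner, with the data compatible with 25 to 75 µm, and use the sectors and total volume to describe how widespread the change is. Establishing whether thinning progresses or predicts retinopathy would take longitudinal follow-up.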